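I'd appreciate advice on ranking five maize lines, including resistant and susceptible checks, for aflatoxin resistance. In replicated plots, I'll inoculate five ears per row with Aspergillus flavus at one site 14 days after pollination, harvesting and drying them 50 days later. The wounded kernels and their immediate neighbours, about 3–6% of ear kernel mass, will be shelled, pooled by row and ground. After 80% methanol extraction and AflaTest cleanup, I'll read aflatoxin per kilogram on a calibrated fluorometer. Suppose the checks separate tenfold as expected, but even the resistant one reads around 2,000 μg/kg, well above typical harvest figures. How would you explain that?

It helps to follow what each step does to the material in your grinder. Inoculation breaches the seed coat and delivers many spores straight into developing kernels, bypassing some of the defences that protect a resistant line. The fungus then has 50 days to grow. By shelling only those kernels and their neighbours, you collect the most contaminated part of the ear and leave out nearly all the grain that would dilute it in a harvest sample.

That effect is large enough to explain your figure. If the sampled kernels make up 3–6% of the mass and the remainder is nearly clean, the concentration is roughly 17 to 33 times the whole-ear value. Your 2,000 μg/kg would then correspond to about 60–120 μg/kg across the ear, which is unremarkable for an inoculated resistant line. Any toxin in the remaining kernels would add to that estimate.

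I would be less concerned about the chemistry. Methanol extracts other fluorescent substances from mouldy maize, but the antibody column removes most of them, and background would have to be enormous to account for this reading. Overloading the column would make results too low, so do dilute extracts into its working range, particularly for the susceptible check at around 20,000 μg/kg. Slow drying could allow extra toxin to form, but you don't need that to explain the numbers.

The high reading is most likely a real local concentration produced by your sampling, and does not mean that the resistant check or assay has failed. Report it as aflatoxin in inoculation-site kernels, and don't compare it directly with harvest figures or regulatory limits. The tenfold separation supports ranking lines for local toxin accumulation, though whole-ear rankings could differ if lines vary in fungal spread or ear size. For whole-ear values, weigh and assay the remaining kernels too and calculate the mass-weighted mean, or grind entire shelled ears.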